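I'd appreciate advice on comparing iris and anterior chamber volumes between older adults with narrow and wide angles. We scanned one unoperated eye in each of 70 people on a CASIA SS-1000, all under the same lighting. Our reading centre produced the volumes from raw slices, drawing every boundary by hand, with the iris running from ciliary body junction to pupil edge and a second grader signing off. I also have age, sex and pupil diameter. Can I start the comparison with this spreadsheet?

Yes, you can use the volumes as they stand. Iris readings from these scans tend to run low when software draws the boundaries, because it loses the dim root and confuses the pupil margin with the lens. Your boundaries were drawn by people, include both regions and have already been checked. There is no automatic omission to repair, and adding an offset would inflate your values.

Proceed with an ordinary comparison of two groups.

1. Confirm that each person appears once, that group labels are right and that all volumes are in microlitres. Record any missing values.
2. Plot both volumes by group. Check unusual entries against the centre's records for copying mistakes, and keep those that are genuine.
3. Tabulate the mean and standard deviation of each volume by group, alongside age, sex and pupil diameter.
4. Estimate the narrow-minus-wide difference for each volume, with a Welch 95% confidence interval. Its standard error is √(s₁²/n₁ + s₂²/n₂), where s is each group's standard deviation and n is its size. With one eye per person, you need no allowance for correlation between fellow eyes.
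5. Fit a linear regression for each volume, using angle group, age, sex and pupil diameter as predictors. Pupil size can differ between people under identical lighting, and iris volume can change with it.
6. Inspect the residuals for curvature, unequal spread and influential observations. Use robust standard errors if the spread is uneven.
7. Report the unadjusted and adjusted differences in microlitres with their intervals.

In your methods, describe the lighting and the centre's boundary definitions, and acknowledge that locating the root involves judgement even for experienced graders. Say that the volumes were traced by hand, so that readers know which other values they can fairly compare with yours.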